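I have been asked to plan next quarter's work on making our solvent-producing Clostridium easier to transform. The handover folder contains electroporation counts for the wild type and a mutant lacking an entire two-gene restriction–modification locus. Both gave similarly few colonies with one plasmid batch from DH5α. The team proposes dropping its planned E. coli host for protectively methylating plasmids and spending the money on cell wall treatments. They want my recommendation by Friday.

Dropping that host makes sense if this system hardly restricts, and I can't tell that from these counts. The mutant lost its methyltransferase too, which might have derepressed a Type IV nuclease that attacks the Dcm-methylated plasmid. We could be abandoning the right remedy because one barrier replaced another. How often that happens is unknown, so I need a direct test.

I'll request an endonuclease-only knockout with methylation intact. Its transformants per microgram divided by the wild type's, with unprotected plasmid, tells me roughly what protection could gain. I'll calculate intervals from log efficiencies and check that wild-type-derived plasmid brings the ratio near one.

To explain the old mutant, I'll prepare plasmid from it, the wild type and DH5α, and transform all three recipients with each. A strong preference for its own DNA over wild-type DNA would suggest a second barrier. Restoring the methyltransferase during competent-cell growth should then help only the methylated preparations, relative to empty vector.

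On Friday I'll recommend keeping the host project open unless the new knockout's ratio proves tightly around one.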